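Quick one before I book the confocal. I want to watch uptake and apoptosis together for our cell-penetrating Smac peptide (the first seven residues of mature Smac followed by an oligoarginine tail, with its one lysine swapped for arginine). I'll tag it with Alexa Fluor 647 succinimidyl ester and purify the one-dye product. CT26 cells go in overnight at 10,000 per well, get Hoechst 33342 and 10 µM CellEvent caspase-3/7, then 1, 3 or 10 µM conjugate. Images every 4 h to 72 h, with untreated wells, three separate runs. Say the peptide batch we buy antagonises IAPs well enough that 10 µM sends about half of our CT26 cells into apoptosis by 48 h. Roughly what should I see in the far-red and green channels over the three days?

The peptide's decisive encounter comes in the labelling tube. Succinimidyl esters acylate primary amines, and once AVPIAQK becomes AVPIAQR, the only one left is the amino terminus of alanine 1. Arginine side chains are essentially unreactive under these conditions, so the purified one-dye product will be N-terminally blocked.

On reaching cells, the oligoarginine tail should still bind the surface and drive endocytosis, although the anionic dye may reduce uptake. Some peptide then escapes to the cytosol and meets IAPs. Their BIR grooves require the free, positively charged alanine amine, which is now a neutral amide carrying a bulky dye. Even acetylation there essentially abolishes binding. Since 10 µM of intact peptide kills only half the cells, a tenfold potency loss would erase most of the response, and the likely loss is greater.

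Meanwhile, the cells experience crowding, prolonged Hoechst exposure and repeated illumination. These can cause late apoptosis, but will do so in the stained, untreated wells too.

Far-red should therefore show dose-dependent, mostly punctate uptake by 4 hours, persisting or gradually diluting over three days. Green should stay near untreated levels at every dose, with perhaps a shared rise at 48 to 72 hours, rather than reaching 50%. Before booking, the better course is to order the peptide with a C-terminal cysteine, label it with Alexa Fluor 647 maleimide, and check its activity against 10 µM unlabelled peptide.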